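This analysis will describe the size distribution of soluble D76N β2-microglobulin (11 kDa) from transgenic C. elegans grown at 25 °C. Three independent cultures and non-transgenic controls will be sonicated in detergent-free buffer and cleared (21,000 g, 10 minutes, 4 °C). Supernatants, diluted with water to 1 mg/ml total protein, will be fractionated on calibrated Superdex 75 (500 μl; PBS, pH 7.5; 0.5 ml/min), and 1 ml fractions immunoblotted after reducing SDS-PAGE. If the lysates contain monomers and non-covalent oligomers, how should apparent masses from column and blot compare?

The column should show a range of apparent masses, while the blot should show a band at about 11–12 kDa in every positive fraction. Monomer will elute late, near its expected mass, and oligomers earlier, with anything above roughly 70 kDa at or near the void volume. Control fractions should lack the band.

The methods differ because gel filtration in PBS preserves reasonably stable non-covalent assemblies, whereas heating in SDS with reductant separates them into subunits. Oligomers are unlikely to form during the run itself. Even at 1% of total protein, β2-microglobulin would be loaded at only about 1 μM, and it is diluted further during less than an hour at neutral pH. Aggregating D76N in vitro typically takes tens of micromolar protein and hours of agitation, and dilution favours dissociation.

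We will therefore read native size from elution position and relative amount from band intensity. An 11 kDa band in early fractions will indicate protein that was part of a larger, SDS-sensitive assembly in the lysate.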